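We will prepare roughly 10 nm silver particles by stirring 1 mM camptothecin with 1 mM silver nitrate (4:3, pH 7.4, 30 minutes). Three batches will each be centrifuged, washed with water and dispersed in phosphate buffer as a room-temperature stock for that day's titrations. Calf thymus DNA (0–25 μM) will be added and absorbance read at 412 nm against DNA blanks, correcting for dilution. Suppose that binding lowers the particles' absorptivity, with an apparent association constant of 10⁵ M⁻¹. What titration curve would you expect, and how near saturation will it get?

Expect absorbance at 412 nm to fall along a hyperbola, steeply at first and then more gently, reaching about 71% of the maximum possible decrease at 25 μM DNA.

Taking free DNA as approximately the amount added, the bound fraction is K[DNA]/(1 + K[DNA]). With K = 10⁵ M⁻¹, this gives 33% at 5 μM, 50% at 10 μM, 60% at 15 μM and 71% at 25 μM. The curve will still be falling at the last point, and 90% saturation would need about 90 μM. The limiting absorbance should therefore come from the fit.

Ageing of the stock could also lower the plasmon band, but it would have to be appreciable within hours. Capped silver particles in dilute neutral buffer generally change over days to weeks, and these are washed and used the same day. Each titration also has its own zero-DNA reading, so slight drift between runs would mainly rescale the signal. The three batches should give similar curves, with half the maximal decrease near 10 μM.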